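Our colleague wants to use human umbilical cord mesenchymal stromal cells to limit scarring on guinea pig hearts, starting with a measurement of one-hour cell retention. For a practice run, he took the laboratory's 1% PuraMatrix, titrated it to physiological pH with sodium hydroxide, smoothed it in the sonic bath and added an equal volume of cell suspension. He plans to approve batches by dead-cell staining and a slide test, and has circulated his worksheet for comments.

The most important correction is to delete the titration. Sodium hydroxide turns the peptide into dense aggregates, and more cells die within ten minutes of mixing. The sonic bath removes the survival problem, but it leaves a milky material that is almost wholly lost from a beating heart in an hour. Such material can pass both of his approval tests. Acidic peptide mixed directly with cells stays put, probably because it sets on the heart itself.

His stock is also too weak. Equal mixing gives at most 0.5%, whereas he needs 0.8–1.0%. Reaching 0.8% from that bottle would take four parts peptide to one part cells, with dry sucrose. That ratio is untested and provides less salt and buffer, so he should buy 2.5% stock and proceed as follows.

1. Thin the new stock by sonication, adding no base.
2. Multiply the batch volume by the target concentration and divide by the stock concentration. A 200 µL batch at 0.9% takes 72 µL. Measure carefully, because 1.2% is enough to injure cells.
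3. Add 28 µL of 36% sucrose to obtain 100 µL at about 10% sucrose. This will remain liquid.
4. Suspend about 2.5 million cells in 100 µL of Hanks' balanced salt solution, matching the density used for rats.
5. Wait until the heart is exposed, then pipette the halves gently together. Salt begins the setting, with at least twenty minutes of working time.
6. Cover the target one drop at a time.

The mixture will be at pH 4–5. Several stromal cell types tolerate this for an hour, but cord cells cannot be assumed to, and the neutralization evidence is itself narrow. Before surgery, he should try several concentrations, staining for death against saline at 10 and 60 minutes. He should discard any mixture for which 20 µL runs down a vertical slide within five minutes. Final approval should require finding labeled cells on the guinea pig heart an hour after chest closure.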